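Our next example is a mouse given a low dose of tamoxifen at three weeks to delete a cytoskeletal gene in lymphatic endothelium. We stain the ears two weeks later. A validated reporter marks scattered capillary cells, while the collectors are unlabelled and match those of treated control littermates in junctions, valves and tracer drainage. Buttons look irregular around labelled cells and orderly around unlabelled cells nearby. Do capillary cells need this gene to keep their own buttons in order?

Recall when such a reading would be unsafe. If collectors are severely disrupted, the capillaries emptying into them can develop disorganized buttons even though they retain the gene. A capillary defect then cannot tell you where the gene is needed.

Now look at the collectors we have. They escaped deletion, their walls and valves are intact, and they drain normally. There is no damaged collector to account for our finding, so we can go ahead with the ordinary mosaic analysis.

Locate the blind-ended capillaries and measure button length, spacing and orientation around labelled cells. Do the same for unlabelled cells at comparable positions in those vessels, keeping borders shared by the two kinds of cell in a separate category. Calculate the labelled minus unlabelled difference for each mouse, and test those differences across mice. The treated littermates supply the normal range, as they would in any experiment.

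If the irregularity consistently follows the label, draw the straightforward conclusion. The gene is required cell-autonomously for button organization in these capillaries.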